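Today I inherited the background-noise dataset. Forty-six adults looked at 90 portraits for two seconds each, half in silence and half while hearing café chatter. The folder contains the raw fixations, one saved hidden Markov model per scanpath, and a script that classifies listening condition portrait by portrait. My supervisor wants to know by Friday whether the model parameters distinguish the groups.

Using the saved models is tempting, but they represent just one draw of random starting values. Another draw could reverse my verdict, and I can't count on 90 portraits to average that away. Shuffling labels over those files would tell me nothing about refitting.

So I'm committing to seeds 1 through 12 now and rebuilding everything twelve times, with state count and ordering held consistent. With only 46 scanpaths per classifier, I'll keep one principal component. Scaling, component extraction and classifier training all stay within the training data, with both groups scaled together.

Each rebuild gets 2,000 participant-level shuffles, each cross-validated afresh. I should see about 50% correct there. Anything much higher sends me looking for a leak before I interpret the real labels.

Friday's table will show all twelve means, medians, chance levels and p-values. If the verdicts disagree, I'll write "fragile." If they agree, I can claim computational stability, though replication would take new data. I'll also check fixation counts and durations before suggesting that chatter leaves gaze unchanged.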